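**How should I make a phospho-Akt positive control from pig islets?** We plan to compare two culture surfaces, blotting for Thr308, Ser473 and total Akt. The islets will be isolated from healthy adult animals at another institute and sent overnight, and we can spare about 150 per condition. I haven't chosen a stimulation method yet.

**Best answer**

Notice how much happens to this tissue between the animal and your assay. Cells react to being separated and moved, and what then looks like weak natural function may be a product of that treatment. Yeast workers meet a version of this when Candida mutants lacking the sugar trehalose die during saline dilution, probably from osmotic shock, making the culture seem less viable than it was.

Your processing is digestion and shipping. If it dulls signalling, a growth-factor control will read low and you may blame good antibodies.

In pigs that is only a suspicion. Shipped human islets, however, can resist insulin and IGF-1 despite non-diabetic donors, partly through mTOR/S6K1 feedback that handling may provoke. Damping mTOR can restore both Akt sites. Even the human reports are mixed, so test it.

After overnight recovery, set up vehicle, 100 ng/mL IGF-1, the mTOR-lowering drug MSDC-0160, and both together. Borrow the human starting conditions of 10, 20 and 50 µM drug for 90 minutes at 37°C. Normalise each site to total Akt. If IGF-1 alone works reproducibly, that's your control. If only the pair works, use it at the lowest effective dose.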